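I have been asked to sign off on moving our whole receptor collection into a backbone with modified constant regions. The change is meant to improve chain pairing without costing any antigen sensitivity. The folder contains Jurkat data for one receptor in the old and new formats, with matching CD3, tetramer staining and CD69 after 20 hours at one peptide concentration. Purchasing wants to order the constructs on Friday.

My approval depends on whether this assay could have revealed a loss, and I doubt it could. CD69 piles up until it nears a limit. If the new format signals poorly, 20 hours may still let it get there, and I could build something like a tenfold handicap into the whole collection.

What I need first is a reading at about 4 hours. I will run both formats side by side over a peptide series, in triplicate, with vehicle and receptor-negative controls. I will give each line those same 4 hours on plate-bound anti-CD3, so that I can spot a general signalling defect. Then I will compare CD69 intensity and positive fractions, and divide the dose the new format needs by the dose the old one needs for an equal response.

I cannot treat 4 hours as a proven optimum. Plates stopped at 2, 4, 6 and 20 hours will tell me where the stronger response is measurable and still growing. If the formats match there, I will check CD3ζ phosphorylation before signing.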